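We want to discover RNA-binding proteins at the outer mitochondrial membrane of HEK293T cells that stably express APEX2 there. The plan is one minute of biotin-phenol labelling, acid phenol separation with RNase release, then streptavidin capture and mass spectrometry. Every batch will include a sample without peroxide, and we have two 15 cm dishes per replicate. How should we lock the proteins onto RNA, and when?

Most people would worry about naturally biotinylated mitochondrial enzymes, but your sample without peroxide will identify those. I would look harder at the stacking of two enrichments. Their yields multiply, so if the first retains only a little of its target, the second may leave too little to identify, however specific both are.

For you, the first requires attachment to RNA and the second keeps only proteins from one small region. Conventional 254 nm UV probably attaches only a low proportion of the bound molecules. After streptavidin you would risk seeing just the most abundant binders, and concluding that few others work at this membrane.

Use mild formaldehyde, which recovers much more protein through the separations. Its capture is still RNase-dependent, and abundant non-binders such as histone H3 and actin are still excluded. Complete and quench the peroxidase reaction first, because fixing beforehand degrades spatial specificity. Then apply 0.1% formaldehyde in PBS for 10 minutes at room temperature, followed by 125 mM glycine for 5 minutes, and lyse in TRIzol. Before scaling up, blot equal fractions of the RNase-released material alongside UV, uncrosslinked and no-RNase preparations. You should see stronger, RNase-dependent hnRNP C and SRSF1, without H3 or actin. Some eventual hits may be held through another protein, so confirm the important ones with UV before calling them direct binders.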